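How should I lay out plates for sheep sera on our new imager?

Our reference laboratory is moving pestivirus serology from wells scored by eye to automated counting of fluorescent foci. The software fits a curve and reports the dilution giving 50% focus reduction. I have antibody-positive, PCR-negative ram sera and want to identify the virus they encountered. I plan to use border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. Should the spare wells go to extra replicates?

The customary layout gives each species one strain and picks the highest titer, but that assumes one strain speaks for all of CSFV. Sera raised by a CSFV-related ovine pestivirus can be potent against genotype 2 while doing less against genotype 1, which includes Alfort/187, than against BDV. That difference comes from antibody recognition, so better counting and more replicates would only make a false BDV call look more precise.

Spend the spare capacity on genotype 2, starting with your very first plates. Keep Alfort/187 and add preferably two strains, such as Diepholz and Catalonia01, as even these can disagree severalfold on one serum. Then work through the following steps.

1. Fill out the layout with BVDV-1, BVDV-2 and two BDV strains, one from your area. Include the ovine pestivirus itself if it is available.
2. Test each serum against all viruses in the same run, using the same reduction threshold. Extend dilutions into the tens of thousands, and further if a curve has not crossed 50%.
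3. Export the maximum reciprocal titer per species. Turn off any averaging across genotypes.
4. Calculate the winning species' titer divided by the second-placed one. Require a value of at least four and concordant rams before naming the closest match.
5. Flag a suspected CSFV-related infection whenever genotype 2 stands fourfold or more above BDV and BVDV. Send those findings to the veterinary authority for CSFV exclusion. Even a genotype 2 titer above the ovine virus titer does not establish swine fever.
6. Allow a report of probable BDV only when BDV also surpasses genotype 2.

The fourfold cutoff is a convention, and the pattern rests on sparse evidence involving only subgenotype 2.3. Check your readout with sera of known origin, including BDV and BVDV infections. A CSFV E2 blocking ELISA is supportive but cannot separate the two viruses, and PCR in the 5′ untranslated region may cross-react. Confirmation needs sequence from the flock's later placentas, fetuses or weak lambs.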